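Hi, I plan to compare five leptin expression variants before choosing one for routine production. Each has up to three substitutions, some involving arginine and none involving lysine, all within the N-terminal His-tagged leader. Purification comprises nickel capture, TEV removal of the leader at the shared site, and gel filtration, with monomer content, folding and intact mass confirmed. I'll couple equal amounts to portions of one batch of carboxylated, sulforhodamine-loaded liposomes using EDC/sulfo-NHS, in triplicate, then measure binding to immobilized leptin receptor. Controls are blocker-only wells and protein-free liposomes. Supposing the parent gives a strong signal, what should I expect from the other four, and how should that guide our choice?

I need to work out what actually differs between these proteins by the time they reach the liposomes. Every substitution lies in the N-terminal leader, and TEV removes that leader at a shared site. Everything downstream of the cut, including any residue left by cleavage, is the same. The five purified products therefore have the same sequence.

Could the arginine changes affect coupling? Sulfo-NHS esters react mainly with lysines and the N-terminal amine. A change in charge could alter how a protein approaches a carboxylated surface, but those arginines are gone before coupling, and the lysines and new N-terminus are identical throughout.

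Could the leader leave an indirect mark? It might alter cleavage efficiency or encourage clipping, but appreciable uncleaved or miscut material should show up in the intact mass. It might change aggregation or folding during expression, but gel filtration and the monomer and folding checks address that. Different expression levels won't carry into the assay because equal amounts are coupled.

On the assay side, one liposome batch gives all five the same dye loading and carboxyl density, while blocker-only wells and protein-free liposomes cover background sticking. A strong parent signal above those controls shows that this leptin tolerates the coupling chemistry, and that applies equally to the other four.

I therefore expect all four to bind strongly, matching the parent within preparation and coupling variability. A small gap between them would not be evidence of a better leptin, and a large one would point first to a preparation or coupling problem. There is little risk in running the comparison as planned, but I would choose the production construct on its yield of purified, cleaved monomer and its ease of processing, keeping the parent if none improves on it.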